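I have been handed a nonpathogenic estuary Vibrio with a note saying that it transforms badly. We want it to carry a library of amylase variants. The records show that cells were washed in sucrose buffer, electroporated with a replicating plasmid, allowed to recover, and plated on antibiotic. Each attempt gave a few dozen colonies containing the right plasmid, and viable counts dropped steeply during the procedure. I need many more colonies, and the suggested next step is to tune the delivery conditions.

I should first ask how the DNA gets in. If this were weak natural transformation after tfoX induction, I would try adding qstR, since the uptake machinery needs both regulators. But these cells are electroporated, and the plasmid replicates without integrating, so that machinery is unnecessary. Ordinary tuning is the right job. I will hold DNA constant, vary field strength, and then adjust buffer osmolarity and recovery medium. For each condition I will record survival and transformants per microgram, and I will repeat the best before using the library.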